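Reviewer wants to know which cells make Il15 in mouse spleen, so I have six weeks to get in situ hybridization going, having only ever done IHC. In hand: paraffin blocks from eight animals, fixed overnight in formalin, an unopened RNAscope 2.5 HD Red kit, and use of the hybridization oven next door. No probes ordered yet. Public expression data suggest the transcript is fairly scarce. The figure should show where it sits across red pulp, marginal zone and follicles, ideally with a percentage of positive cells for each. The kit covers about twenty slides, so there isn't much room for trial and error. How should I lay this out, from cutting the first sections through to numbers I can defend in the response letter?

Order mouse Il15, Ppib and dapB probes today, and plan to count in fluorescence. Fast Red fluoresces in the Cy3 or Texas Red channel, revealing sparse dots that hematoxylin can hide in packed lymphocytes. Check that you have pretreatment reagents, wash buffer, Superfrost Plus slides, an ImmEdge pen and EcoMount.

In week one, cut fresh 5 µm sections, pairing animals within one barrier. Budget six slides for the pilot, eight for the study and six for repeats.

Pilot all three probes in weeks two and three. Bake for an hour at 60 °C, dewax, then give 10 minutes of peroxide and 15 of retrieval. Compare 15 and 30 minutes of Protease Plus at 40 °C. Hybridize for two hours and amplify by the manual, keeping sections wet. Aim for at least four Ppib dots per cell, checking inside follicles, and under one dapB dot per ten cells.

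Counterstain faintly, starting with 25% Gill's for 30 seconds. Skip your usual alcohols, which dissolve the red, and dry at 60 °C before mounting. How much brightfield misses in spleen is uncertain, so score a few pilot fields both ways. If nuclei are hard to separate, use DAPI and aqueous mountant instead. Red cells and pigment autofluoresce, so check doubtful dots against dapB and the green channel.

In week four, run four Il15 slides and two of each control. Stain adjacent sections by IHC for CD169, B220 and F4/80 to define compartments. Naming the actual cells takes same-section costaining, a good use for spare slides.

In week five, image at 40x with fixed exposures, overlaying the fluorescent dots on brightfield or DAPI. Count about 1,000 cells per compartment per mouse in QuPath, sampling fields systematically. Include the T cell zone, where stromal and dendritic cells are likely sources.

That leaves a week for writing. Report percent positive and dots per 100 cells beside dapB, with each mouse as one replicate. Define positive as at least one dot, provided very few dapB cells pass, and show whether the pattern holds at two.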